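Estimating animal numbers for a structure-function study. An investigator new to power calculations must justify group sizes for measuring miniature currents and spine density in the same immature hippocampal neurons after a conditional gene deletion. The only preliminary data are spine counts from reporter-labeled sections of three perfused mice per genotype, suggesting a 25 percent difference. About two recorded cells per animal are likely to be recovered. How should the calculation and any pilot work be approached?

Base the calculation on animals, and treat the 25 percent difference as a rough guide. Three mice per genotype give a very uncertain variance. They also tell you nothing about miniature currents, whose frequency will probably be your most variable measure and set the group size.

Young adult-born granule cells can show lower spine densities after recording and filling than in perfused sections, possibly because new spines retract. Carry over the percentage difference, since the absolute difference may shrink with the baseline. If yours are similar cells, provisionally plan on a little over half the perfused density, without assuming the standard deviation shrinks too.

Choose the smallest effect worth detecting for each primary outcome. The variance of an animal's mean is the between-animal variance plus the within-animal variance divided by the number of cells. For 80 percent power at a two-sided alpha of 0.05, animals per group is about 16 times that variance divided by the squared difference, plus one.

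For illustration, coefficients of variation of 15 percent between animals and 25 percent between cells give 23 percent with two cells each, requiring about 15 mice per genotype for a 25 percent difference. Values of 20 and 50 percent for miniature frequency would require about 43, falling to 27 with four cells. Extra recordings are therefore worthwhile even when the fill is lost.

I would pilot the complete procedure in five or six control mice from at least three litters, within a narrow age window, standardizing time since slicing, fill duration and fixation. Use this mainly to establish recovery rates and your own filled-cell density, and check variances against published recordings at the same age. Present sample sizes across a plausible range, add 15 to 20 percent for animals yielding nothing, and specify a blinded variance reassessment halfway through. If breeding is limiting, make the first cohort an internal pilot, retained provided the methods stay unchanged.

Analyze with cells nested within animals, balancing litter and sex, and keep the perfused counts separate. If the correlation between spines and currents is central, power it separately: detecting a correlation of 0.4 takes about 47 independent cells, and more with clustering. Include genotype in that model so that a group difference cannot masquerade as a cell-level relationship.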